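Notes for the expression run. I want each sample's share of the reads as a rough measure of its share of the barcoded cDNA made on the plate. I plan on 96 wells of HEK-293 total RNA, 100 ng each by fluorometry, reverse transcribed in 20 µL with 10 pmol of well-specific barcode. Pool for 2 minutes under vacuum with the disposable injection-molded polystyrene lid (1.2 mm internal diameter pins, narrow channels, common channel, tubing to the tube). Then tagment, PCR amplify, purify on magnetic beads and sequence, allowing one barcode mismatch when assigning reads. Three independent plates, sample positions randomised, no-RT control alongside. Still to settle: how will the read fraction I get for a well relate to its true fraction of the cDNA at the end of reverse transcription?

Let's follow one well's cDNA. It is barcoded before pooling, so mixing in the lid cannot itself change its identity, and losses shared by all wells cancel out.

First we could leave liquid behind. A 1.2 mm pin holds about 1.1 µL per millimetre, so a stranded plug would matter against 20 µL. But its capillary resistance is only a few hundred pascals, which two minutes of vacuum should overcome even as other wells empty. Residual droplets of roughly 1–2 µL would shift shares by only several percent. Untreated polystyrene binds little DNA during such brief contact, especially with RNA and primer in excess.

Next, unused barcoded primers travel with the cDNA and could relabel molecules. Large transfers are unlikely during brief pooling after RT is stopped, and we should remove the primers when concentrating the 1.9 mL pool for tagmentation. Thereafter, near-identical HEK-293 cDNA populations share the same tagmentation, PCR and bead losses. Allowing one mismatch is safe with barcodes at least three substitutions apart.

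We should therefore expect read fraction to track true cDNA fraction roughly one to one, averaging 1.04% per well, with modest scatter. That is adequate for a rough measure.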